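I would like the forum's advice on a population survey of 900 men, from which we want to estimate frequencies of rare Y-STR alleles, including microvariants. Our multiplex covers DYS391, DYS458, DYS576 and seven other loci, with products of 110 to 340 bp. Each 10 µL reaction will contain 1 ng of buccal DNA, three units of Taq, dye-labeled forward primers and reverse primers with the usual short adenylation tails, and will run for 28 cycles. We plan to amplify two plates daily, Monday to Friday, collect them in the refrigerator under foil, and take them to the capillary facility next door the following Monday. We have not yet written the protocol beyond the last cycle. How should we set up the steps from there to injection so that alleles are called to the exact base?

Your calls depend on every product having the same end, because one extra or missing nucleotide can mimic a microvariant. The familiar problem is incomplete adenylation, but tailed primers, only 1 ng of template and plenty of Taq make that unlikely after a final extension. Foil protects the dyes, DNA is stable for a week in the cold, and your fragment sizes are within single-base capillary resolution.

The products will not be alone in the refrigerator, though. Taq survives 28 cycles, and it will still have magnesium and leftover dNTPs. Three units in 10 µL is 0.3 units per µL, against a conventional 1.25 in 50, or 0.025. Cold slows the enzyme without inactivating it, and Friday's plates will wait three days while Monday's wait seven.

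The risk I infer is slow untemplated addition beyond the intended single A, giving shoulders or peaks one base too long. The tails encourage the first addition without guaranteeing that it is the last. A size standard would not correct this, and an allelic ladder would not have aged with your samples. With only one allele at most Y loci, a shifted peak could look convincing, and even a few would distort rare-allele frequencies. A longer final extension would not prevent it, whereas stopping the enzyme would.

I would therefore finish with 30 minutes at 60°C, then promptly freeze each sealed plate at −20°C in the dark, with no overnight cycler hold. Carry the plates over frozen and thaw them just before setup. Add about 1 µL of product to 10 µL of deionized formamide containing size standard, heat at 95°C for three minutes, chill, and inject that day alongside allelic ladders.

As one precaution, confirm each apparent microvariant with a fresh amplification injected the same day. I cannot say how much extra addition refrigeration would cause with your primers, but I am fairly confident that frozen plates will give clean peaks callable to the base.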